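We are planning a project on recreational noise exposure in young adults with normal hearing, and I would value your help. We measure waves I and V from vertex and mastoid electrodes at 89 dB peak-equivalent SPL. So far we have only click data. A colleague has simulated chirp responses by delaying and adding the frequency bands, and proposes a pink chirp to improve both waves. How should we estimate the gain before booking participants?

Please record actual chirps before trusting that simulation. It holds every band's amplitude fixed, yet at your level a chirp also takes amplitude away from the base. The best explanation is that strong low frequencies excite basal places, and the sweep puts this excitation out of step with their on-frequency response.

Your colleague's pink spectrum would aggravate this. Plan on an apical improvement of around 40% whichever spectrum you use, offset by slight basal losses for white and losses approaching a third at the top for pink. White is the better bet for chirp benefit, including for wave V. Pink may leave wave I no larger than its click does.

Here is the pilot I would run.

1. Give each chirp a partner click with the same energy and magnitude spectrum, in both white and pink. Base the sweep on a delay of 4.54 × f^(−0.436) ms, taking f in kHz.
2. At 89 dB, collect all four responses in quiet, then with spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. The 0.5 kHz condition supplies the lowest band, and successive subtractions, ending with quiet minus 8 kHz, supply the rest.
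3. Remove the click–chirp latency difference in every band. Integrate absolute amplitude across approximately 2–5 ms and 5–9 ms, moving these windows to fit waves I and V.
4. Express benefit as 100 × (chirp − click)/click, with a participant bootstrap. Reliably negative basal values are what your simulation misses. See whether the gains and losses account for the broadband outcome.
5. Consider a wave-I chirp only if the I–V interval shortens steadily toward higher bands and summing on average wave-I latencies improves on wave-V latencies. I would expect neither, nor any help from sex-specific timing. Individual timing may help, but validate it on separate trials.

Let the pilot decide, because these estimates have limited support and may not transfer to quieter stimuli or damaged ears.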